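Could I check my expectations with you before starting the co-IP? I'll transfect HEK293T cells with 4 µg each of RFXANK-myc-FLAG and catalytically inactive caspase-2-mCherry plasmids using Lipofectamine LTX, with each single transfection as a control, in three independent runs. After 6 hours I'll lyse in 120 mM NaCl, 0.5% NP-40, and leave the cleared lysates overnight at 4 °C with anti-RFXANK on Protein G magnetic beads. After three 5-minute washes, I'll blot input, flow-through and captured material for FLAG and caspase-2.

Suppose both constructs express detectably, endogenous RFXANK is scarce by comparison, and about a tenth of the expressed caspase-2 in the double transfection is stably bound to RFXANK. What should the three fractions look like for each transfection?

Let's follow each protein through the tubes. The antibody captures RFXANK, and caspase-2 comes along only if attached. Six hours is early, but we're given detectable expression, and a stable complex should survive this mild buffer and three short washes. With a tenth of the caspase bound, at least nine tenths stays in the flow-through even if we capture all the bait.

Could mCherry bring the fusion down by itself? Sticking to beads or antibody would have to approach several percent of input to rival our signal. That is unlikely for a soluble, monomeric tag after detergent washes, and the caspase-only transfection would show it. Binding of mCherry to RFXANK would escape that control, but we have no particular reason to expect it. RFXANK plus free mCherry would formally exclude it.

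We might also see eluted antibody chains near 50 and 25 kDa. Tagged RFXANK should run at roughly 35 kDa and the caspase fusion at roughly 75 to 80 kDa, so both should be distinguishable from them.

For RFXANK alone, then, we expect FLAG in the input, depleted from the flow-through as far as antibody capacity allows, and strong in the captured fraction, with no caspase fusion anywhere. For caspase-2 alone, we expect no FLAG, similar fusion bands in input and flow-through, and little or none captured, since endogenous RFXANK is scarce. For the double transfection, we expect both proteins in the input and both captured, with FLAG depleted from the flow-through but caspase-2 looking almost unchanged there, because a 10% loss is hard to see. The captured caspase band will be up to a tenth of input at equivalent loading, or comparable to a 10% input lane if we load the whole eluate. Endogenous caspase-2 may also appear near 48 kDa in all inputs and flow-throughs.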